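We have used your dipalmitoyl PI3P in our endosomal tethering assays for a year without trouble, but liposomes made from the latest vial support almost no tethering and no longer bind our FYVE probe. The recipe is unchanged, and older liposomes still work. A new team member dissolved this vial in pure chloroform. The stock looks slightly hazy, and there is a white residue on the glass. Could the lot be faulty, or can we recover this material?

The material is very likely recoverable, and the solvent is a much likelier cause than the lot. Dipalmitoyl PI3P dissolves poorly in pure chloroform, so the haze and residue are probably the lipid that never reached your liposomes.

1. Keep the original vial and any glassware that held the stock. Don't filter it or discard the residue.
2. Add methanol and water to reach about 20:9:1 chloroform:methanol:water by volume, which means 450 µl methanol and 50 µl water per ml of stock.
3. Cap tightly, warm to 35 to 40 °C and bath-sonicate briefly, rinsing the walls until the residue disappears. If haze persists, dry under nitrogen and redissolve in a 1:2:0.8 mixture of the same solvents.
4. Check the concentration by phosphate assay if you can, allowing for two phosphates per molecule, because withdrawals from a suspension make the label value unreliable.
5. Make a small liposome batch, adding methanol if the lipid mix clouds before drying. Compare FYVE binding with your older liposomes, and discard those made from the hazy stock.

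Store the solution in glass with a PTFE-lined cap at -20 °C, and warm it until clear before each use. If it won't dissolve, or a clear stock at the right concentration still gives no FYVE binding, send us the lot number and keep the remainder so that we can investigate.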